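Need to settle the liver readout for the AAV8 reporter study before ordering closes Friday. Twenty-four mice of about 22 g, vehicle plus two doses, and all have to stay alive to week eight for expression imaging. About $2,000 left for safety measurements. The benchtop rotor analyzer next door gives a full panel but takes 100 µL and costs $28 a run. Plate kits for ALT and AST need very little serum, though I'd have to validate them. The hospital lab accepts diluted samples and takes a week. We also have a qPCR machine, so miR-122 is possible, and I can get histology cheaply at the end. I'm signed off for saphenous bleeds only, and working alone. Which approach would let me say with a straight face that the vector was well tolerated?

I'd use plate kits for serial ALT and AST, then the rotor panel and histology at week eight. The rotor needs about 200 µL of blood if you load serum, too much for comfortable repeat bleeds.

1. Bleed at baseline, day 3 or 4, and weeks 2, 4 and 6, covering early and delayed injury. Take about 50 µL, within your protocol's cumulative limit. Working alone, stagger two cohorts of twelve, balanced across groups.
2. Freeze single-use serum aliquots at −80 °C, noting hemolysis. Prioritize ALT when volume is short.
3. Validate dilution linearity and precision with normal and elevated control sera, cross-checked on the rotor.
4. Record weights and clinical signs twice weekly.
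5. After final imaging, collect blood at euthanasia, with a trained colleague if your sign-off requires it. Weigh the livers and have two lobes scored blind on H&E.

Terminal rotors cost $672, leaving about $1,300. Duplicates need roughly three plates per enzyme, so get quotes now and drop serial AST if money is tight.

If validation fails, use the hospital lab, provided diluted normal serum stays above its quantification limit. The week's wait matters little. Skip miR-122, which adds work and is harder to interpret.

If results are clean, you can report "well tolerated at these doses, with no biochemical or histological evidence of liver injury at the times examined."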